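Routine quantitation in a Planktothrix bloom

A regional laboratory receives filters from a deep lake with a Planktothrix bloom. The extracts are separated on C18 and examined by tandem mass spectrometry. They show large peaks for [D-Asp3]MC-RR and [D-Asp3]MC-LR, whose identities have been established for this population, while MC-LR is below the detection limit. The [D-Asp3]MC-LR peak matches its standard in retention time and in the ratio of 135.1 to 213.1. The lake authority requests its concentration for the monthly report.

Quantify on 981.5 → 135.1 against the authentic standard, with 213.1 as qualifier, in the normal way. These ions become misleading when [D-Asp3]MC-LR is a minor companion of abundant MC-LR. Isomers lacking an Adda backbone methyl can then coelute and enlarge the peak unnoticed, which calls for the selective fragments 539.3 and 375.2. Here MC-LR is undetectable and the analyte is a major component, so trace companions of MC-LR cannot contribute appreciably. Confirm that the response lies within the calibration range, apply any dilution factor and report the concentration.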